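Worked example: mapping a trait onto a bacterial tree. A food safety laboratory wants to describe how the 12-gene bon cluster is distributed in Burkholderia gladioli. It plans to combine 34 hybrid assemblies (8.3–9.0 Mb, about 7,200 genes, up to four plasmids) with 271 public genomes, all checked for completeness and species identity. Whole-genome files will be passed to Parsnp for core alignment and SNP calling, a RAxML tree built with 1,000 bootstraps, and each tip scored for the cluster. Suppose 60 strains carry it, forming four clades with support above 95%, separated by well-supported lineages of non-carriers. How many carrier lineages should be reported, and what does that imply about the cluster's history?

Your count depends on whether the tree reflects ancestry independently of the trait, so consider first whether bon and other mobile DNA could pull carriers together. Parsnp aligns only sequence shared by all included genomes. A cluster present in 60 of 305 strains falls outside that core and contributes no SNPs, as do variably present plasmids and prophages. Even allowing for its large polyketide synthase genes, bon spans only roughly 60 to 70 kb, under 1% of the genome. Removing it beforehand would change essentially nothing.

Recombination in shared DNA, including sequence flanking the cluster, can enter the alignment, and high bootstrap values would not rule it out. As a rough estimate, though, your core should span a few megabases and contain 100,000 or more variable sites. Even 20 kb of co-transferred flanks at 1 to 2% divergence would supply only 200 to 400. That could rearrange near-identical strains, but is unlikely to overturn well-separated lineages. It would also tend to draw carriers together, whereas yours fall apart into four groups.

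The more important limit is equating clades with acquisitions. Four separate gains would explain the pattern, but so would one early gain followed by losses. If the intervening non-carriers require ten losses, repeated transfer is attractive. If they require only three or four, ancestral carriage is competitive, particularly because deleting a large cluster is easy compared with acquiring one.

Report four well-supported carrier lineages, comprising 60 of 305 strains, or about 20%. The cluster has a patchy distribution that a single gain followed by faithful inheritance cannot explain, implying horizontal transfer, repeated loss or both. Your pipeline supports that conclusion as planned. To distinguish the histories, reconstruct gains and losses on the rooted tree, compare a bon gene tree with the core tree, and inspect insertion sites and any remnants in non-carriers.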